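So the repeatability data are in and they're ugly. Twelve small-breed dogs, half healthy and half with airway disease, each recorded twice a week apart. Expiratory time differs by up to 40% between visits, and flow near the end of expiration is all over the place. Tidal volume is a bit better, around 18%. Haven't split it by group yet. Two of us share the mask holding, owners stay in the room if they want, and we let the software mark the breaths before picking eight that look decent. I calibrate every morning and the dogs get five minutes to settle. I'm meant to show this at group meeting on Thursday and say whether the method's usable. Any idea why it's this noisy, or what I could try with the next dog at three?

My best bet is that the dogs are breathing differently between visits, with breath marking and selection adding noise. Expiratory time shifts with rate and arousal, and late expiratory flow is sensitive to where the software ends the breath.

Before three, plot the change in expiratory time against the change in rate, labelled by group and handler. If they track, standardise settling and try timing ratios. If only diseased dogs vary, it may be real, but check their markers on flow-time plots. Severe bronchial collapse can leave a long, low-flow tail that noise crossing zero cuts short, changing time much more than volume. End each expiration at the next sustained inspiration, and reanalyse using the first eight consecutive regular breaths.

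For the next dog, re-zero, use one handler, keep the owner present, and wait for steady breathing with the mask on. Record twice, reseating between runs. Disagreement at similar rates suggests a leak.

On Thursday, call it provisional and show within-dog variation beside the group difference.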